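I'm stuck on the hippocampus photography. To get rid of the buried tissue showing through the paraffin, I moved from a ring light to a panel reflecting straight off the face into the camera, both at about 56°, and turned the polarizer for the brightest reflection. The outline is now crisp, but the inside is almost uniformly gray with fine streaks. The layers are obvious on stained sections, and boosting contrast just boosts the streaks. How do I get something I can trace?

Try moving the panel a few degrees off the mirror position. Exact alignment separates tissue from wax well, but the reflection probably records mostly the wax finish and swamps light from the tissue. The streaks are probably knife marks, which you can confirm by checking that they follow the cutting direction.

On a spare block with gray and white matter exposed:

- Leave the camera and polarizer fixed. With panel and camera to either side, raise the panel slightly and aim it down at the block.
- Compare several offsets on the same face, and fix the light at the best contrast without show-through. Accept some streaks, since going far enough to erase them brings buried tissue back.
- Check against a stained section, because gray and white can swap brightness.
- Fit a fresh blade, chill the block and cut slowly. Reduce remaining streaks with a Fourier stripe filter.
- Shoot raw without clipping highlights, and divide by a blurred image of blank wax to even out the lighting.

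Fine hippocampal layers may still not appear. If so, trace them on stained sections and use the photos for alignment. Photograph every cut and collect a section every 100 to 200 µm for rodent tissue, or every 0.5 to 1 mm for human. Stain with cresyl violet, adding Luxol fast blue for myelin. Register each section to its own photo, affine first and then gently nonlinear, and transfer your tracings.

Photograph a grid in the cutting plane too, because viewing at 56° compresses one axis to about 56% of its true length.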